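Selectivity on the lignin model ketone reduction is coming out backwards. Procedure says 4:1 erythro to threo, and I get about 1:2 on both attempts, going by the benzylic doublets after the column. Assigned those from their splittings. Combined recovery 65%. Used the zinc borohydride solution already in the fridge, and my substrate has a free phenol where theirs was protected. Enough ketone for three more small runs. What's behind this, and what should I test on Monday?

I suspect the old zinc borohydride first, since it deteriorates on storage and erythro selectivity depends on zinc chelation. Your free phenol comes next, because it can consume hydride and form phenoxides that alter coordination.

Before using more ketone, check that the reversal is real. For typical β-O-4 models in CDCl3, the benzylic coupling is about 4 to 5 Hz for erythro and 8 Hz for threo, but in DMSO or acetone they can be too close to trust. Compare carbon shifts with literature values in the same solvent. Check any remaining crude too: if the missing 35% were all erythro, you would have started near 1.3:1, so column losses could explain the reversal, though not the whole shortfall.

On Monday, make fresh reagent from dry zinc chloride and sodium borohydride in the procedure's solvent, allowing for an overnight stir. Run your phenol at their temperature with an extra equivalent of hydride. Use the second portion for their protected substrate with the same reagent. Measure both ratios on the crude after a D2O shake.

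If both work, blame the old bottle, and if only the protected one works, keep the protection. Save the third portion to repeat the winner. Should neither work, separate the isomers on borate ion exchange or preparative HPLC.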